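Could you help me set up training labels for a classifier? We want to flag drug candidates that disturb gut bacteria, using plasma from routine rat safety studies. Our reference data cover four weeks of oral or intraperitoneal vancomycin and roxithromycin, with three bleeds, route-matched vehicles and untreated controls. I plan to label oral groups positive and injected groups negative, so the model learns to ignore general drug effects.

Hold back those negative labels. Both drugs can lower secondary bile acids and hippuric acid after intraperitoneal dosing. Roxithromycin enters the gut, and vancomycin may do so despite its renal clearance. Your model could learn to dismiss the very disturbance you want it to detect.

Audit the labels first. Convert measurements to log10(value / concurrent untreated median), fit treatment and day as fixed terms and animal as random, and contrast each arm with its vehicle. Apply Ward clustering to the t-values of responsive metabolites. Any injected arm that joins the oral arms and repeatedly loses several secondary bile acids should leave the negative class. Mark it unresolved, and use vehicle animals as your initial negatives.

Among features, rising taurine-conjugated primary bile acids indicate gut exposure fairly selectively, but requiring that rise could miss injected vancomycin. Hippuric acid responds broadly and also reflects host conjugation, so read it alongside kidney injury markers.

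These patterns have limited support. Confirm the final labels with fecal drug concentrations and community profiles from both routes.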